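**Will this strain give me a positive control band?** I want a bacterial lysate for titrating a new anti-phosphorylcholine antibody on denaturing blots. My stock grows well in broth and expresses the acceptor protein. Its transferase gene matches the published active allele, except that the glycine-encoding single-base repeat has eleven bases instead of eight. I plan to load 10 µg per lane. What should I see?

**Best answer:** Your only assurance is that a full-length protein can be made. Checks on production are passed by working and useless proteins alike, so they promise too much. Preparations of zinc-finger proteins, for instance, often show the correct band on a blot yet yield no DNA-binding motif, and nobody knows why.

The intact reading frame is your equivalent of that band. Be prepared for an empty lane, which could lead you to discard a good antibody.

Keeping the frame does not guarantee activity. In one phosphorylcholine transferase, exactly this change, one extra glycine, leaves no detectable modification, although the reason hasn't been established. Treat your stock as unresolved, and titrate on an eight-base strain with demonstrated activity. Then run your stock beside that strain and a frameshifted one, rechecking the tract lengths in the cultures you harvest. Use it as a positive control only if it consistently shows the modification.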